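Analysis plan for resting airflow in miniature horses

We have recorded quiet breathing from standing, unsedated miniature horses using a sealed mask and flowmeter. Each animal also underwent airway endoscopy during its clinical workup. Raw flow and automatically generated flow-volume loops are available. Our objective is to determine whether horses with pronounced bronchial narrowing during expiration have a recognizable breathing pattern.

Slow airflow can occupy much of an exhalation while contributing very little of its volume. Dogs with severe bronchial collapse can show such a tail after fast initial emptying, even when their loops lack scooping. Our primary measurements will therefore come from flow-time and volume-time plots.

We will verify the instrument's zero and select five to ten uniform breaths per horse. Expiratory duration, Te, will extend to the onset of sustained inspiration, ignoring brief noise crossings.

For each breath, t25 will denote the time from expiratory onset until flow, having peaked, drops below 25% of that peak. We will calculate (Te − t25) / Te. We will also integrate the volume awaiting exhalation over time and report it as a percentage of tidal volume × Te. Each horse will contribute its medians, and loops will be secondary.

This application is exploratory, and canine cutoffs will not be used. Healthy horses can exhale in two phases, so we will inspect traces for a second flow peak, as well as leaks and resting pauses. Both indices will be compared with endoscopy graded blind to airflow.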